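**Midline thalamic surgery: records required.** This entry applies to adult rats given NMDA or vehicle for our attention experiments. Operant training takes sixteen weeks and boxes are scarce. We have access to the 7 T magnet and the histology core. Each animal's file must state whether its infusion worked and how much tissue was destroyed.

At 7 T, NMDA produces T2 brightness that is clear and largest at one hour, while vehicle produces almost none.

1. Scan then, and flag weak signals, because they predict failure.
2. Never file bright volume as damage, because it runs roughly fivefold high, and inconsistently so.
3. Trace final neuronal loss with NeuN (summed area × section spacing), because low-power cresyl violet tracing misses about half, and more after long survival.
4. Validate your cutoff against histology, including vehicle rats, before excluding animals, because results differ between laboratories.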